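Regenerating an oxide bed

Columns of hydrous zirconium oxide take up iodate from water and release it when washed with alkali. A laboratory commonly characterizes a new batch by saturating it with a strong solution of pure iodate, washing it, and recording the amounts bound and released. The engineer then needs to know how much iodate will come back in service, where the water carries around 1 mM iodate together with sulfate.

Load fresh oxide to saturation at the service composition and pH, rinse briefly, and elute with 0.1 M NaOH until release ceases. Divide iodate released by iodate bound. Repeat over several cycles, reconditioning with 0.1 M HCl, because the first may read low.

The original residue cannot be carried over, either as a percentage or per gram. Concentrated, competitor-free loading leaves iodate that resists alkali, whereas weaker feed with sulfate binds less and usually returns almost all of it. Competition by sulfate for the irreversible sites is a plausible but unproven explanation.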